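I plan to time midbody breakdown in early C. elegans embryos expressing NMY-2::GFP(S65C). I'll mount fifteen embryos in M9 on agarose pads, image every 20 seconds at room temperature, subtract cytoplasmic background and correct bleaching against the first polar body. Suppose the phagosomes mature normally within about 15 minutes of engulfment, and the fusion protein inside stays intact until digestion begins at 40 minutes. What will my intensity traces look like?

GFP fluorescence depends on the protonation state of its chromophore as well as on the protein being intact. Variants such as S65C are bright under blue excitation when the chromophore is deprotonated, and they dim as the pH falls, with a midpoint of roughly 6. A maturing phagosome acidifies from near neutrality to roughly pH 5. The engulfed midbody has its own membrane, which may delay equilibration, but a remnant with little means of regulating its pH is unlikely to stay neutral for long.

Your traces should therefore start bright and then fall as the phagosome acidifies, probably within about 15 minutes of engulfment or soon afterwards. They should be dim or near background well before 40 minutes, although the fusion protein is still intact. When digestion actually begins, there will be little signal left to lose. Background subtraction and the polar body correction won't fix this, because the quenching is local to the phagosome. Taking the decline as breakdown would put that event too early, by roughly 20 minutes or so.

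To time breakdown, use NMY-2 fused to an acid-tolerant protein such as mCherry, ideally alongside the GFP. A falling green-to-red ratio will mark acidification, and dispersal or loss of the red spot will follow degradation more closely, though mCherry can outlast its fusion partner. A quick return of green fluorescence after neutralizing permeabilized embryos with ammonium chloride would confirm quenching.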